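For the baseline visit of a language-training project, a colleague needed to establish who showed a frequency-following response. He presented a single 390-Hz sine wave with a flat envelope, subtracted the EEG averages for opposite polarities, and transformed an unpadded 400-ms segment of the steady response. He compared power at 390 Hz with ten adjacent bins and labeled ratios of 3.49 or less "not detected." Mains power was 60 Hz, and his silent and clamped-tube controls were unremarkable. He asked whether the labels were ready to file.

The labels can be filed. A test at one frequency becomes inadequate when the tone is amplitude-modulated, since modulation creates sidebands on either side of the carrier, and some healthy listeners are detected only there. In that situation, a review would ask for the clean sidebands to be tested too. His sine wave had a flat envelope, however, so it offered just one frequency to follow.

The calculation also holds up. Subtracting polarities preserves the response at the tone frequency. His segment spans exactly 156 cycles, and five noise bins on each side stay clear of the mains harmonics at 360 and 420 Hz. Target power divided by the mean power of those bins follows F(2, 20) when only locally flat noise is present, making 3.49 the proper cutoff for one test at 0.05. His two controls address false positives and stimulus leakage.

He should review and note the noise level and accepted trial count beside each negative label, and keep his wording, since a non-detection does not demonstrate a deficit.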